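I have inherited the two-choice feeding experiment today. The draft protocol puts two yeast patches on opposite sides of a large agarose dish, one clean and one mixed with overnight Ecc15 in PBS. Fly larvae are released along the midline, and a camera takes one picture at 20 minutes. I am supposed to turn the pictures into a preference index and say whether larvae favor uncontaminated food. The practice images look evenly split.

Before trusting an even split, I need the patches to differ in a way larvae care about. On agarose they may not. The bacteria arrive in stationary phase and apparently become aversive only after fresh nutrients restart their metabolism. I might have expected the yeast to do that, but it isn't sufficient. Nobody has identified the cues, so I will check the effect of the surface directly.

My main change is to cast the whole arena in Lennox LB agar, with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. This won't tempt larvae away from clean yeast.

For the food, I will work 100 µL of an OD600 200 suspension in PBS into 0.5 g of yeast, roughly 500 µL. The nominal density is 200 × 100 ÷ 500 = 40. I'll pilot doses down to 5 and settle on a dependable one, remembering that 5 to 10 act slowly. The clean yeast gets PBS. Both 100 µL patches then stand on the arena for 30 minutes at room temperature, a workable wait rather than a proven minimum.

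Next I'll release at least 40 rinsed second instars and keep the dishes dark. One early picture is inadequate because larvae enter contaminated food before rejecting it. I'll photograph at 20, 60, 120 and 150 minutes, with three dishes in each of three independent runs. My index will be (number on clean − number on contaminated) ÷ number on either patch, and I'll report wanderers separately.

Control LB arenas will pair clean yeast with clean yeast, heat-killed Ecc15 or harmless E. coli at matched density. None of those patches should be abandoned. I'll also run the live choice on agarose the same day. If late preference appears only on LB, the original arena was hiding it.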